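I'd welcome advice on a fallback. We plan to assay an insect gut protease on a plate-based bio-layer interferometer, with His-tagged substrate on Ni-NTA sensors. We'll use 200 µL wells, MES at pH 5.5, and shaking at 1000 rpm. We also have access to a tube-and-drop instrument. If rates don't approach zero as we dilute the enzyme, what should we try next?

Look at the volume around your loosely anchored layer. Whatever a system sheds gains influence when liquid is scarce and unchanged, and loses it on dilution. Breast cancer cells show this when stale medium blunts their response to estradiol, probably through accumulated secretions.

I suspect your wells would dilute away substrate that acid has detached. That adds an enzyme-independent loss, making dilute samples seem too active. The cells need their medium cleared, but you may benefit from keeping what is shed.

At this pH, substrate leaches in 250 µL tubes, yet net loss essentially stops in 4 µL drops, probably because it rebinds. Try the other instrument. Wash for 60 seconds in a tube and 30 seconds in a fresh drop, then substitute 4 µL of protease and fit seconds 2 to 10. Since your buffer is untested, first check that enzyme-free drops stay level. If they still decline, use another capture chemistry.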